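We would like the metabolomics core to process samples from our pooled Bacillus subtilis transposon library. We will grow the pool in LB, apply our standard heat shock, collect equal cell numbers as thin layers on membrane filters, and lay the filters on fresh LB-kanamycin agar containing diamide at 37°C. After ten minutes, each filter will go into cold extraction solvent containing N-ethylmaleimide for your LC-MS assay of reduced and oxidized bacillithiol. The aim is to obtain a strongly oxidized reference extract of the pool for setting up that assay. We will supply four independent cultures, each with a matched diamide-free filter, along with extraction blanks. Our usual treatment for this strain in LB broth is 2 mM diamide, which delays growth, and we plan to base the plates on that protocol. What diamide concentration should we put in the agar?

Diamide is used up as it oxidizes thiols, so my first concern is whether cells on a filter get as much as they would in shaken broth. A thick pellet could exhaust the local supply, leaving reduced cells on top to dilute the oxidized ones beneath. But these are thin layers on a large reservoir. In ten minutes a small molecule diffuses through roughly half a millimetre of agar, which at 2 mM puts about 100 nanomoles within reach of each square centimetre. I would expect that to exceed the cells' thiol content comfortably, with room for some enzymatic re-reduction.

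I also wonder whether the pool could behave differently from the parent strain. Some mutants will make no bacillithiol, and others will be unusually sensitive to diamide or heat. However, each should be a small fraction of the library, and ten minutes allows essentially no enrichment. The whole filter is extracted, so cells need not go on to form colonies to contribute. Assuming kanamycin selects for your transposon, it should not single out a subpopulation either.

The heat shock would matter if it were a spore selection, since dormant spores would respond poorly and resist extraction. I read it as an ordinary sublethal treatment of an LB culture, which should be overwhelmingly vegetative. It may shift the starting redox state, but the matched diamide-free filters share that history, and you need an oxidized reference rather than an estimate of a purely diamide-specific response.

Oxidation during extraction is addressed by the cold solvent and N-ethylmaleimide, which traps the remaining reduced thiol. Some bacillithiol will end up attached to proteins and be missed by an assay of the free forms, so I would not expect the gain in disulfide to balance the loss of reduced thiol. That does not spoil the extract for setting up the assay.

I see no reason to raise the dose for agar, and the growth delay in broth suggests it already imposes substantial stress. Use 2 mM diamide. I am fairly confident it will give a strongly oxidized extract. Add it once the agar has cooled to about 50°C and use the plates that day, so that little is lost before the cells arrive.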